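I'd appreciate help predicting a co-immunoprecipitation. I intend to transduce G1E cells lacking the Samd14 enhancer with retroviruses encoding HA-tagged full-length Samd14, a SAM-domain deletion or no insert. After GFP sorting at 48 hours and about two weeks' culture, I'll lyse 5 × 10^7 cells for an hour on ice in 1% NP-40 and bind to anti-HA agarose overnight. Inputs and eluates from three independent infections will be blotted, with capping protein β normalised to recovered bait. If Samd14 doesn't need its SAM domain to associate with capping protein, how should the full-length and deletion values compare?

Normalising to bait works provided that prey does not run out. As rough estimates, 5 × 10^7 cells with micromolar capping protein contain a few tens of picomoles, while bait at 10^4 to 10^5 copies per cell amounts to 1 to 10 picomoles. A usual portion of anti-HA agarose binds considerably more than that. Neither prey nor beads should be limiting, so a modest expression difference between constructs should divide out. Only a large excess of one bait would distort the ratio, and the inputs would show the imbalance.

Dilution and overnight incubation allow weak complexes to dissociate, but if the SAM domain contributes nothing to binding, both constructs should lose prey at similar rates.

Tagging and retroviral expression could conceivably promote an association that native Samd14 lacks. Both constructs share the tag and vector, however, so this bears on physiological relevance and gives no reason for their values to differ.

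Capping protein β per unit of recovered bait should therefore be about the same for full-length Samd14 and the SAM deletion, giving a deletion-to-full-length ratio near one. Both eluates should contain clearly more capping protein than the no-insert control, which supplies the background to subtract.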